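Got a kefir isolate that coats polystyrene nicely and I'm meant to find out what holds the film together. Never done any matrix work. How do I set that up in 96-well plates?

I'd grow the film, attack polysaccharide, protein and DNA separately, and measure what remains with crystal violet.

Dilute an overnight culture 1:100 and put 150 µL per well in flat-bottomed plates, filling the outer wells with water. Keep the conditions that already work, or start with MRS for 48 hours at 30 °C, static, for a lactic acid bacterium. Try it with and without 2% sucrose, since many kefir isolates make glucan from it.

Rinse once with PBS, then add 200 µL of treatment for two hours at 37 °C. For protein, use 100 µg/mL proteinase K in 20 mM Tris, pH 7.5. For DNA, which may be the scaffold even at 48 hours, use 100 µg/mL DNase I in the same buffer with 5 mM magnesium chloride and 1 mM calcium chloride. For polysaccharide, use fresh 10 mM sodium metaperiodate in 50 mM acetate, pH 5, in the dark. If sucrose boosts the film, also try dextranase at about 10 U/mL, pH 6.

Give each treatment its own buffer control and cell-free blank, and include heat-inactivated enzymes. Stain a parallel plate before treatment to see what soaking alone removes. Use four to six wells per condition, on three separate days.

Wash twice, air dry, and stain with 200 µL of 0.1% crystal violet for 15 minutes. Rinse three times, dry, photograph, dissolve in 200 µL of 30% acetic acid and read at 570 to 595 nm, diluting anything above 2. Always pipette slowly against the wall, because washing causes most of the scatter.

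A reproducible drop of half or more against buffer is good evidence that a component matters. No drop is less informative, as some polysaccharides resist periodate and one polymer can shield another. Protease or periodate can even raise staining, possibly by leaving a looser, still attached layer that takes up more dye. A rise proves neither growth nor absence of the target, so check it against attached cell counts. If nothing works, try treatments in sequence, rinsing between them, or add enzymes at inoculation and check that growth is unaffected. Look under the microscope early too, since kefir isolates can carry a yeast along.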